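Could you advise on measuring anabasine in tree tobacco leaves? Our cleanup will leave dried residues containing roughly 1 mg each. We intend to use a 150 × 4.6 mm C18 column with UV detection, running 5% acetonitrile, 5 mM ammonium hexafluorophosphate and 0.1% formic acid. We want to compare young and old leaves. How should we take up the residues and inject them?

You are retaining a very polar base with a small amount of counterion, and that bears on your choice. When retention is obtained this way, a strong sample solvent can spoil peak shape at volumes ordinarily thought harmless. The reason is unresolved, though a brief disturbance of the counterion equilibrium is one candidate.

The obvious choice for your residues would be a millilitre of methanol. With nicotine in your eluent, just 1 µL of such a solution, less than a thousandth of the void volume, can give deformed peaks that vary between runs. Anabasine is a close relative, so I suspect it too, although I cannot be sure. Shifting shoulders could then pass for minor alkaloids that differ between leaves.

Take up residues and standards in mobile phase, confirming recovery with a spiked residue. I would also start with 20 mM salt in the aqueous component. Overlay six 1 µL injections of your richest extract, which should match in shape as well as area. If the residues need methanol, compare it with mobile phase at equal anabasine load. Should only the methanol traces vary, drop to 0.5 µL and repeat the overlay.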